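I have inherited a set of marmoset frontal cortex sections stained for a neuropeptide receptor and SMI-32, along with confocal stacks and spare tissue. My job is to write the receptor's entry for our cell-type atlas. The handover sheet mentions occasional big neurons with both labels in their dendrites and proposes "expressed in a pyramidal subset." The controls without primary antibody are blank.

That wording rests entirely on SMI-32. In macaques, this antibody also labels some large multipolar neurons that are probably interneurons. They are uncommon, but if my receptor is confined to interneurons, they could be every double-labeled cell I have. Size adds little, since SMI-32 staining rises with size anyway, and blank controls cannot catch labeling that is real. The macaque evidence is thin and qualitative, so I need to check marmoset tissue directly.

I will start by surveying all receptor-positive cells. If most are scattered and multipolar while obvious pyramids are negative, I should suspect that the big ones are interneurons too.

The next two checks matter most. I will follow each double-labeled dendrite through the stack to its soma, requiring a pyramidal cell body with one dominant apical dendrite heading toward the pia. Several comparable radiating dendrites mean multipolar, and isolated processes stay unclassified. Then I will stain spare sections from the same area for the receptor and neurogranin. Real pyramidal expression should show up again there.

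I want the same receptor antibody and protocol throughout. If a host species clash forces a swap, I must confirm that the large cells are still visible, because fainter staining could conceal overlap.

Finally, I will test GAD67 and parvalbumin, ideally in the same cells as SMI-32. A GAD67-negative soma will settle nothing, as some interneurons have no detectable signal there.

For now, my entry reads "large SMI-32-positive neurons of undetermined type," without even a "putatively pyramidal." If shape and neurogranin both support pyramidal identity, I will say so. If both oppose it, I will write "multipolar neurons, probably interneurons," saving "GABAergic" for direct labeling. If they disagree, the entry will say unresolved.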